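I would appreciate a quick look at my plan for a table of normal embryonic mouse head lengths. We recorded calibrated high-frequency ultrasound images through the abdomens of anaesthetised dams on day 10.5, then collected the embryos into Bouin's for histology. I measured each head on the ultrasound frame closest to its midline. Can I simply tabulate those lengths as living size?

Yes, you can. A correction matters when heads are measured after Bouin's, which can shorten them by about a quarter. That amount is inconsistent across labs, so compare fresh and fixed heads yourself if you ever measure the preserved material.

Your lengths come from embryos that were still alive in the uterus, before any fixative touched them. Dividing by the Bouin's factor of 0.735 would overstate their size. Exclude oblique views, then report the mean, standard deviation and numbers of embryos and litters, accounting for litter in any confidence interval.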